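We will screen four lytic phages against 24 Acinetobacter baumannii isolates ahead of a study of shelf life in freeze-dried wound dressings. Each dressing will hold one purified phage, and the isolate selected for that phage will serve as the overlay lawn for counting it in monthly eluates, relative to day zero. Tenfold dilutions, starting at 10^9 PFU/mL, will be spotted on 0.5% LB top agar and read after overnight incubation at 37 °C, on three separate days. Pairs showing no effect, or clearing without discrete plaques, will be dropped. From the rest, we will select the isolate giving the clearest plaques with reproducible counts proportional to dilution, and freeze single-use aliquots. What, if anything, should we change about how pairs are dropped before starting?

The screen has to deliver one dependable counting lawn for each phage, so dropping a pair is costly only if that isolate would have been needed to count plaques.

A 10 microliter spot of the starting stock carries about ten million infectious particles. If they cannot attach, often because the capsule type is wrong, the lawn shows nothing. If they attach and kill without releasing progeny, concentrated spots clear and the effect fades on dilution. Capsule depolymerase or carried-over lysin can leave a similar mark. None of these outcomes turns one particle into one plaque, so distinguishing them would not rescue a useful lawn.

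Productive infection also gives confluent clearing at high concentrations, and a good host could be discarded if the series stopped early. However, tenfold steps should reach about ten plaques per spot at the sixth dilution and about one at the seventh, so an ordinary full series resolves even large plaques. Plaques too faint or slow to see overnight would be poor material for monthly counting anyway.

Later, the phage passes through drying, storage and elution. The chosen isolate might detect only a fraction of the viable particles, but a constant fraction cancels against day zero. Damaged particles could plate somewhat differently on different hosts, yet retaining isolates that give no plaques would not help with that. Each dressing holds one phage, so overlapping host ranges cannot confuse the counts, and single-use frozen aliquots limit capsule drift in the lawn. A narrow phage might lose all 24 isolates, but the host on which its stock was titered would still be available.

I would leave the dropping rule unchanged and start, making sure only that each series runs past the point where clearing disappears before a pair is scored. I am confident that the rule removes unsuitable lawns and that proportional counts on three days will identify suitable ones.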